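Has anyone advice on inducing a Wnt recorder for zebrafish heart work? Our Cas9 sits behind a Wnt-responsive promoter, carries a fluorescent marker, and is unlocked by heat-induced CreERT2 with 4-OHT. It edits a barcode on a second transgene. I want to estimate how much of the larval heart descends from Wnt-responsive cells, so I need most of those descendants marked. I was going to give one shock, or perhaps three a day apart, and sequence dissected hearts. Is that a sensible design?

Compare your plan with a cycling schedule before relying on it. The relevant experience comes from a Notch-responsive Cas9 editing a four-site barcode in zebrafish. There, one shock leaves most mappable brain barcodes unedited, and three widely spaced shocks look barely different on a gel. An early shock followed by 16 short pulses takes editing from roughly a fifth to roughly four-fifths in fish selected for the Cas9 marker. Although excision is irreversible, weak induction leaves many signalling lineages unmarked, and in your hearts that would mean underestimating the Wnt contribution.

The benefit isn't established with another promoter, so split a single clutch. Give one half your usual schedule, match the 4-OHT between halves, and treat the other as follows.

1. Shock at 37°C for 35 minutes at 8 hours post-fertilization.
2. Leave the embryos in 10 µM 4-OHT at 28.5°C overnight.
3. At 24 hours, load barcode carriers one per PCR tube, in 100 µl of embryo medium containing 10 µM 4-OHT.
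4. Program 16 cycles of 37°C for 25 minutes and 28.5°C for 45 minutes. Change the drug once the fourth cycle ends.
5. After the final cycle, transfer the embryos to dishes of 10 µM 4-OHT for four hours at 28.5°C.

At three days, sequence hearts from several embryos in each half and compare the edited fractions. Pick carriers of both transgenes without regard to whether the Cas9 marker has come on. Count deaths from the outset too. Cycling adds no detectable mortality in wild-type fish between days two and six, but losses during the run itself aren't established.

In the Notch system, cycling favours large deletions and leaves about a fifth of recovered barcodes too short to map. That hurts clone reconstruction more than an edited-or-unedited question like yours. If your cycled hearts are clearly better edited, switch to the complete schedule for the real experiment.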